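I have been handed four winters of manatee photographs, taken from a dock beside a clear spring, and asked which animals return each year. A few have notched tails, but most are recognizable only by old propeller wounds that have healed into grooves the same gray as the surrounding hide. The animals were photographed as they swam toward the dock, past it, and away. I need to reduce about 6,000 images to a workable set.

My first thought is to keep only close, square-on pictures, but that rule exists to protect outlines from foreshortening. A gray groove in gray skin shows mainly through shading, so a slanting view may reveal one that looks blank face-on. If I delete that view, I could log a returning manatee as a newcomer.

So I will keep anything with a readable mark, whatever the angle or range, plus clear pictures of unmarked animals. For each pass, I will choose the best image of each body region from every side and direction available.

I will grade these by adding focus (1, 4, or 9, best to worst) and contrast (1, 3, or 9), treating 7 or less as good or better. Angle and tail visibility belong in a second score, used only for notches. A colleague must agree on every match.

The benefit of slanting views is an unmeasured observation from whale bite scars, so I should test it here. I will match one winter with and without them and count the extra confirmed matches.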